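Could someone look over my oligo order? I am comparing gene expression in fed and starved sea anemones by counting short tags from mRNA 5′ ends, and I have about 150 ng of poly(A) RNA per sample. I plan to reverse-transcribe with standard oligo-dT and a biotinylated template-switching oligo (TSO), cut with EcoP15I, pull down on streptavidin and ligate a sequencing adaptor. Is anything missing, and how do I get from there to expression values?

Your tags arise when reverse transcriptase reaches the end of an RNA and continues onto the TSO, which supplies the handle for later labeling and amplification. The enzyme may also copy the oligo-dT primer to its free 5′ end and switch there. That product would pass both capture and PCR, so biotinylating only the TSO would not remove it.

**Put 5′ biotin-TEG on the oligo-dT primer as well as the TSO.** This suppresses byproducts containing the primer's sequence, perhaps because the bulky group obstructs switching. The mechanism is unproven, and the support is sparse and qualitative.

Yes, poly(A)-end fragments will then stick to your beads. Lacking the TSO handle, they should not amplify exponentially. That argument fails if your oligos share a handle or the beads are your only selection for 5′ ends.

Behind the biotin-TEG, your primer needs an EcoP15I site and a 20-base dT stretch, while your TSO needs its own handle and an EcoP15I site. Use about 1.2 µM of each with at least 100 ng of your RNA. After reverse transcription, hydrolyze the RNA and do about three PCR cycles, again with biotin-TEG on both primers.

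Next, cut, pull down and ligate an adaptor whose two-base 5′ overhang is degenerate. Do about twelve cycles between that adaptor and the TSO handle, and gel-purify the product comprising both adaptors and a tag of around 25 bases. Read from the ligated side so the first bases vary.

In raw pilot reads, check what fraction contain the primer or its reverse complement. If you change the enzyme or design, try modified and plain primers on one RNA sample.

Express each gene as tags per million mapped tags, ignoring length. Where UTR annotation is poor, stretch genes to their tag peaks without entering same-strand neighbors. Confirm by qRT-PCR and favor fed-to-starved ratios over absolute levels. Internal EcoP15I sites can shift nearby counts roughly threefold.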